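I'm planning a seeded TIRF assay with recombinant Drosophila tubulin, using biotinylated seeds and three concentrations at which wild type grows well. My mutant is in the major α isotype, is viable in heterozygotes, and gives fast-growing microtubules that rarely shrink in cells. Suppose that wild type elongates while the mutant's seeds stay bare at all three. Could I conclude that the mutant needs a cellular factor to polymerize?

Best answer: You would be interpreting a blank from an assay that can fail at either extreme. Templates stay empty when subunits associate too weakly, but can also stay empty when subunits are used up by associating elsewhere. Your phenotype makes the latter worth suspecting, so you might go hunting for a factor that doesn't exist. Bare seeds prove neither explanation.

First dilute the pure mutant in steps to well below the wild-type range, going past threefold lower. Some assembly-favoring mutants become measurable only there. With nonoverlapping ranges, compare the fitted slopes of growth rate versus concentration.

If every dilution is blank, test a 1:1 mix with wild type against pure wild type at identical totals. This is borrowed from one yeast mutant and may not transfer to flies. Set the totals so that the wild-type share cannot grow by itself, and check that in a separate chamber.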